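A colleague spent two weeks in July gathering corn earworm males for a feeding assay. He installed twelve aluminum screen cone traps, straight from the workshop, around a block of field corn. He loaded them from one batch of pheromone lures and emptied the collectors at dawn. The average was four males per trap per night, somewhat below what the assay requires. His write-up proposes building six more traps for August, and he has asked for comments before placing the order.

The consistent baiting and collection are sound, but the proposal overlooks what an approaching moth can see. Earworm males seem to be guided by brightness contrast in addition to odor, and gray screen provides little of it against corn. Building more would multiply a design that probably underperforms. I recommend the following work before he orders.

He should first wrap six traps in white cheesecloth, covering the outside of the collector as well as the cone. Each part needs its own fastening so that emptying stays easy. All six should have the same weave and layer count, with the entrance and funnel left open. Yellow cloth is a reasonable substitute, whereas black, gray and green are poor choices. Brighter cloth tends to catch more than darker cloth, so a change in the odor plume cannot be the whole explanation. He can rank fabrics approximately by photographing them side by side under one light and converting the picture to grayscale.

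Next, he should form six blocks, each with one wrapped and one untouched trap. Identical lures belong at the center of the entrances, and no trap should be concealed by leaves. He can keep the conventional entrance height of about 1 to 1.5 meters. The two traps in each block should trade places every night, spending equal time at each post.

Each morning, he should record live and dead males and divide each trap's count by its block's total. These shares allow for fluctuating flights and should be read beside the raw numbers.

If the wrapped traps yield more usable males, he should convert the remainder and replace the cloth as dust darkens it. The benefit may be only a few extra moths for every ten now caught, or it may be severalfold, and he cannot predict which. He should therefore confirm the yield once all twelve are wrapped, and build only enough traps to cover any remaining shortfall.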